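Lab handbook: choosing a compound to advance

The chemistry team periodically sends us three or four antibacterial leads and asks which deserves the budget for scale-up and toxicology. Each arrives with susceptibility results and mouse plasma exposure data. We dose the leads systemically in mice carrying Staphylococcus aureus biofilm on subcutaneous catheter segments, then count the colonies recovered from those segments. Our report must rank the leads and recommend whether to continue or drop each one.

Base the ranking on segments that were opened lengthwise and laid lumen down. With whole tubes, you risk dropping a useful compound because it never reached the bacteria.

1. **Split uniform 0.5 to 1 cm lengths before seeding, exposing every channel.** Whole implants have no flow and fill with host tissue and immune cells. Bacteria protected behind that material still appear in the sonicate and can erase a treatment difference.
2. **Seed all segments alike.** Use an overnight serum coat, then about 10⁶ cells/mL for 90 minutes at 37°C, then a rinse. Plate spares, since unequal starting loads distort rankings.
3. **Rest each open face on the tissue beneath it.** This contact exposes the biofilm to drug arriving from the host. Treat controls identically, and close only when nothing is overturned or stacked.
4. **Wait for untreated counts to stabilize.** The decision concerns established biofilm. Three days is an estimate from dexamethasone-immunosuppressed mice and needs local confirmation.
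5. **Qualify the assay before spending the leads.** Pilot vehicle against vancomycin, 55 mg/kg intraperitoneally twice daily for five days. Use S. aureus alone, because Candida albicans can make this reference fail. If it fails anyway, suspend ranking and examine access using whole and split segments.
6. **Include a pretreatment harvest.** This separates leads that kill from those that only suppress growth.
7. **Log position and plugging at recovery.** Either may help explain a poor response.
8. **Score by animal.** Segments from one mouse are not independent, so average their log10 CFU first. Rank by log reduction, which is the control group mean minus the lead's group mean.
9. **Repeat on another occasion before recommending.** Responses vary even with split segments, and the gain from splitting is uncertain.

State in the report that the ranking reflects activity on tissue-facing biofilm. Clearance of a closed device requires separate evidence.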